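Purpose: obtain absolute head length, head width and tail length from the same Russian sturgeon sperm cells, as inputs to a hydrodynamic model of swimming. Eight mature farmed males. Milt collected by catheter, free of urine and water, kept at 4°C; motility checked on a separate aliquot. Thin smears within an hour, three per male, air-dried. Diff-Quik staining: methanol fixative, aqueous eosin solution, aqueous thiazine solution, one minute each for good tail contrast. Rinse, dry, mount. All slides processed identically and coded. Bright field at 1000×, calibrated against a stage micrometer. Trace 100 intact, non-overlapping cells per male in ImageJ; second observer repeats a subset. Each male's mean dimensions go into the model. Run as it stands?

The model requires the dimensions of a hydrated, swimming cell, so the question is whether the slide preserves them.

Premature activation is addressed by collection free of water and urine, and cold storage is brief. Coding and a second observer address tracing bias, while the micrometer fixes the scale. One hundred cells reduce the standard error of each male's mean to a tenth of the cell-to-cell spread. Optical resolution of about 0.25 µm is ample for the lengths, although it limits the accuracy of a head width of only 1–2 µm.

The preparation is less secure. Diff-Quik smears serve well for blood cells and routine mammalian sperm assessment, where cells are compared with reference material treated in the same way. A consistent distortion is harmless there. Mammalian sperm heads are also stiffened by extensively disulphide-linked chromatin, a support that cannot be assumed in sturgeon. Here, absolute size matters, and the cells are dried, dehydrated in methanol, exposed to aqueous dyes and dried again. Fixation prevents activation in the dyes, but it does not guarantee constant size. Drying can flatten the head, methanol can shrink it, and rehydration can swell it, with no reason for these effects to cancel.

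Identical processing cannot reveal such a bias, and both observers would reproduce it. For illustration, a change of 0.2 µm in a 1.3 µm head is about 15% in width and 30% in cross-sectional area. Tail length is probably less affected, so the head-to-tail proportions that govern predicted speed could also change. The actual distortion is unmeasured, but nothing in the protocol bounds it.

Drying is avoidable, because sturgeon sperm remain immotile in their own seminal plasma and phase contrast shows the unstained flagellum.

The protocol should therefore be changed before it is run. All three dimensions should be traced from fresh, unstained cells, diluted in each male's cell-free seminal plasma and imaged in shallow wet mounts by phase contrast at 1000×, with the same calibration, coding and sample sizes.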